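When a reagent produces little response, how do we know that it got in? One viability test uses a dye that enters dead cells and blocks amplification of their DNA. In salt-loving Halobacterium, some dead cells escape and count as living, because brine weakens the dye and a protein shell probably impedes it.

Nematodes lacking a fatty acid offer another example. Adding it to their food may leave their development arrested, suggesting that it is irrelevant, yet its methyl ester helps, possibly by entering more readily. Both readings assume an access that nobody has confirmed.

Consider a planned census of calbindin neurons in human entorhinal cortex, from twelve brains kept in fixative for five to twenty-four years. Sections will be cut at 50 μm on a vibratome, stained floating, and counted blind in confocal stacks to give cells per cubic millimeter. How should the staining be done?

Like the dye and the lipid, the antibody must pass an obstacle, here tissue stiffened by years of cross-linking. One incubation can leave deep calbindin cells invisible, probably through slow diffusion or exhaustion of antibody. Density would then be underestimated.

There is no shell to strip or ester to substitute. Instead, further rounds at ordinary dilution often restore labeling, without retrieval or clearing. First suppress autofluorescence with 18–24 hours of ultraviolet light. After permeabilizing and blocking, incubate at 1:200 for 72 hours at 4 °C, repeat with fresh primary, and give two hours of secondary. Sections of 100 μm call for three primary and two secondary rounds. Pilot one, two and three rounds, including the longest-fixed brain, and adopt the fewest that give well-formed cells with no loss of signal midway through.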